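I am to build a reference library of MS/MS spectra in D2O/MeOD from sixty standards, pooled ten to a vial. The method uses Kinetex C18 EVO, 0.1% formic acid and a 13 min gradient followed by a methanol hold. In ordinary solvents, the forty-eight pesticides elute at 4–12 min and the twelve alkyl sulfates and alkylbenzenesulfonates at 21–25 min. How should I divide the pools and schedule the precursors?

My instinct is to pool compounds that are well spaced in time. But that spacing was measured in another eluent, and part of it comes from a stretch where solvent strength is constant. Spacing created by a steep gradient usually survives such a swap. Spacing in a hold may collapse, probably because there is no longer a gradient to mask solvent differences, although the actual mechanism is unknown.

That leaves the pesticides fairly safe and puts my twelve surfactants at risk. With copied times I could finish with no spectra for a fifth of the library. I also can't count on them staying apart from each other.

The particular fact I need is that, on this column, molecules with a polar head and a long apolar tail can run up to about 10 min early in D2O/MeOD. Mine will probably bunch into sharp peaks at about 12–16 min.

I'll therefore put only two surfactants in each vial, with calculated precursors well separated in mass, and isolate about 1 m/z. The pesticides get ±0.4 min to start with. The surfactants stay on the inclusion list from 11 min until past 25 min, in case any stays put. Once I have plotted deuterated against normal retention, I'll narrow the gradient and hold windows separately, and store both times with each library entry.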